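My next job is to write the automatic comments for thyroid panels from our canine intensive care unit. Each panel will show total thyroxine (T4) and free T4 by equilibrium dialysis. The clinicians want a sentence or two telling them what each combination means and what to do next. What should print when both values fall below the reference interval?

I am tempted by "consistent with hypothyroidism", but that could start lifelong tablets unnecessarily. Acutely ill inpatients with normal thyroid function can be low on both tests, so my comment must chiefly secure a second sample.

How much weight should I give the first? That varies from one laboratory to another. I need our proportion of normal free T4 results among sick dogs with low totals that turned out not to be hypothyroid. Our unit-wide figure would be optimistic, since dogs with normal totals hardly ever have low free T4.

If nobody has that number, I will tally admission values from around 20 qualifying dogs, arranging follow-up for normal and low results alike. Nearly all normal would justify continued testing in the unit, with lows repeated. Frequent lows would favour waiting.

For now, I will print: "Do not diagnose hypothyroidism from this panel. Depending on the laboratory, reportedly about 40–97% of sick dogs with low total T4 and presumed healthy thyroids have normal free T4. Repeat once recovered, two to four weeks after discharge."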